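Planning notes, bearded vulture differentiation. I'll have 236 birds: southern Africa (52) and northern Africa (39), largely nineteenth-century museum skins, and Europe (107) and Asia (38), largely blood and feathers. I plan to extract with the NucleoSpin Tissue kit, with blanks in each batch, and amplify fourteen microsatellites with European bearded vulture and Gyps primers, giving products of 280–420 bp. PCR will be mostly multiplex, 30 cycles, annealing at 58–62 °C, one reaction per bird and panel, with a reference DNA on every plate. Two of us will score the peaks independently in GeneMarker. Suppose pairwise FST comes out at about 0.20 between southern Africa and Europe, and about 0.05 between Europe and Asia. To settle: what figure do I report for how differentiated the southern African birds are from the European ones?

The southern African DNA comes largely from old skins, whereas the European DNA is largely fresher. Age and preservation treatments fragment DNA, often to below 200 bp, and column extraction cannot repair it. Products of 280–420 bp will therefore depend on very few intact templates. A single 30-cycle multiplex will often fail or amplify only one allele, preferentially the shorter, making heterozygotes look homozygous. Blanks, good reference DNA and two scorers cannot reveal an allele that never amplified.

Random dropout mainly adds noise, but length-biased dropout shifts allele frequencies and lowers apparent diversity in the skins, tending to inflate FST. This could be substantial here. The Europe–Asia value of 0.05 offers no reassurance, because both groups supplied better material.

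Inherited null alleles are a smaller concern, especially with species-specific primers. They would have to be common at several loci to explain much of 0.20.

No figure is yet defensible, and 0.20 is probably an overestimate, although real differentiation may remain. The skins should be retyped with amplicons below roughly 150–200 bp, using at least three independent PCRs and consensus genotypes, ideally alongside modern southern African samples. The FST recalculated from those data is the figure to report.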